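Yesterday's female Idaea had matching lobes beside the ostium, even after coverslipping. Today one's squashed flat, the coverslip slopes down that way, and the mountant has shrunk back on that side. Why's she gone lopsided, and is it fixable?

The mountant has most likely shrunk as its solvent evaporated, letting an unsupported coverslip settle onto that lobe. Since the lobes matched yesterday, the asymmetry is an artefact, and it is usually fixable while the mount is fresh.

Assuming it's Euparal, put a little Euparal essence at the low edge, let it soften the mount, then feed in fresh Euparal. If the coverslip rises and the lobe fills out within an hour or so, that is all she needs. Don't press the high side, as you may flatten the other lobe too.

If she stays lopsided, remount her now. Soak the slide in essence until the coverslip floats free without levering, then let her relax in fresh essence and coax the lobe out with a fine brush. A stubborn membranous lobe may recover if taken back through alcohol to water, reshaped and dehydrated again. Check for grit or a folded piece of pelt that could have propped up the high side.

Use more Euparal this time, with slivers of coverslip on opposite sides as props, about as thick as the ostial region. Dry the slide flat and check it daily for the first week, topping up the edges as needed. A creased sclerotized lobe may never fully recover, in which case note the damage and use the good side for identification.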